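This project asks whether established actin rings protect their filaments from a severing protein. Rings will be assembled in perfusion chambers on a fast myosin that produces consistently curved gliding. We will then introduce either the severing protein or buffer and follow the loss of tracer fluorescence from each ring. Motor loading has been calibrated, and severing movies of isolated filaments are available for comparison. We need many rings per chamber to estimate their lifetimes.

The usual way to increase the sample would be to load more actin, but beyond a moderate density this yields fewer rings and postpones their appearance. Crowded filaments apparently remain in the streams laid down by perfusion. Treatment at a fixed time would then catch immature rings, whose spontaneous breakup could be mistaken for severing.

We will instead standardise chambers near 15 filaments/µm², close to the onset of collective movement, and enlarge the sample by imaging more fields. About 2.4 µM filamentous actin with tracer will be bound and washed before ATP is supplied. Density will equal tracers per µm² divided by the tracer fraction. Because support for this target is narrow, a preliminary chamber will confirm that it suits our filament lengths.

Baseline imaging will last 15 minutes. Eligible rings must persist beyond ten minutes, remain in position and turn in the single-filament direction. Chambers dominated by streams will be replaced before treatment, using less actin and a verified wash. Lifetimes will run from treatment, with buffer controls accounting for bleaching and flow damage.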